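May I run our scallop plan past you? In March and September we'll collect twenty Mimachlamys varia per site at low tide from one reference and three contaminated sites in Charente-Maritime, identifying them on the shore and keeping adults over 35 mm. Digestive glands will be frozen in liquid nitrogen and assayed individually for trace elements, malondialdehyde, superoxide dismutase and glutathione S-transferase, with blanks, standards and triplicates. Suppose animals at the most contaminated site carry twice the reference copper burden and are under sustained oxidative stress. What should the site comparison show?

Copper promotes the formation of reactive oxygen species, and the digestive gland both accumulates metals and is rich in oxidisable lipid, so your tissue and markers suit the question.

Identification on the shore could in principle mix in species that respond differently. To distort a site mean, though, the wrong animals would have to be common and unevenly distributed among sites. Adult M. varia are distinctive, with very unequal ears and numerous spiny ribs, and there is no particular reason to expect a cryptic species to replace them along this short coast. I would not add genotyping.

Spawning, feeding and emersion also affect these markers. Seasonal changes could rival the contamination effect, but you can compare sites within each month. Collecting everywhere at low tide should make air exposure broadly similar, so it is unlikely to conceal sustained stress if the time to freezing is comparable.

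The most contaminated site should therefore show about twice the reference copper concentration and higher malondialdehyde, most likely with raised superoxide dismutase and glutathione S-transferase activities. Those changes need not be twofold. The enzymes are the less certain part, because induction can level off or give way to inhibition during chronic exposure, so an unchanged activity would not contradict raised malondialdehyde. Expect baselines and effect sizes to differ between March and September, with the other two sites probably intermediate, depending on their contaminant mixtures. That would support oxidative stress associated with contamination, without singling out copper as the cause. I would go ahead as planned.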